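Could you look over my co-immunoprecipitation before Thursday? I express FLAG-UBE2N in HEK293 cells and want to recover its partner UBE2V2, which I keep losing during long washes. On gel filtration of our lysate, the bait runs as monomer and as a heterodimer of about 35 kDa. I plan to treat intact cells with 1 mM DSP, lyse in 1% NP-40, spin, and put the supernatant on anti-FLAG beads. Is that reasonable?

Go ahead with 1 mM DSP, freshly prepared, for 30 minutes at room temperature. That dose becomes a concern when a bait such as FMRP belongs to large RNA-protein assemblies, which crosslinking can send into the pellet during clearing. Those baits may need about a hundredth as much. Your gel filtration shows a small, free complex, so that reason for lowering the dose is absent. Quench with 20 mM Tris, pH 7.5, for 15 minutes, continue as planned, and compare UBE2V2 recovery with an uncrosslinked sample.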